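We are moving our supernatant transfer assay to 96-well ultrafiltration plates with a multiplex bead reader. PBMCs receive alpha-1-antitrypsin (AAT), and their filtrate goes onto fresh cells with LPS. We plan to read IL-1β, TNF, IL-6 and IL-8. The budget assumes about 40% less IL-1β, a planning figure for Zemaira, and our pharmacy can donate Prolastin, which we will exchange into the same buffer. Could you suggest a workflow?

Measure the donated product's free thiols before committing to that budget. Filtrate activity follows the free thiol at AAT's Cys232. Zemaira is purified with a reducing step and is thiol-rich, whereas Prolastin is thiol-poor, and changing its buffer will not remove a disulfide cap. Your planning figure for Prolastin should be near zero, whichever reader you use. Do not substitute a figure from ATP-triggered release, where the oxidized protein is the active one.

1. Obtain a known active lot. After buffer exchange, run a fluorimetric thiol assay on it and on each donated lot. Subtract the blank and divide by protein molarity, taking 4 mg/ml as about 77 µM. Judge against the reference, as there is no validated threshold.
2. If you need to locate a difference, compare Cys232 peptides by mass spectrometry after iodoacetamide alkylation and trypsin digestion. Tell the facility to skip its usual reduction.
3. Expose PBMCs to 4 mg/ml AAT for 30 minutes in serum-free medium. Pass the supernatants through 3 kDa plates and read their thiols straight away.
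4. Prepare filtrates from untreated cells, from cells given oxidized AAT and from AAT without cells. None should suppress. Activity in the last points to product carryover.
5. Incubate fresh PBMCs in each filtrate with 1 µg/ml LPS for six hours, testing both products in every donor.
6. Make secreted IL-1β the primary endpoint. The other three cytokines are not expected to move.
7. Calculate donor numbers from a pilot of the lot you will use. If Prolastin is inactive, buy thiol-rich material and keep the donation as a comparator.

The supporting evidence is sparse, so a small Prolastin effect remains possible and causality is unproven. You could test the link by reducing Prolastin, removing the reductant and looking for restored activity. None of this ranks the products for patients.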